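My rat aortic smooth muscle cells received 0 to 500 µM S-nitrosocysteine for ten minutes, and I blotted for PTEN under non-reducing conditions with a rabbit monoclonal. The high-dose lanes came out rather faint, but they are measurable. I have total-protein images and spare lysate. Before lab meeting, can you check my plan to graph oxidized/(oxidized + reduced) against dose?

Those faint lanes may be your result. This treatment can oxidize PTEN into something the antibody largely misses, which makes your ratio too small. Divide the reduced band by total lane protein to get R, never by summed PTEN, and graph 100 × (1 − R_dose/R_untreated).

Antibodies may differ, so verify the cause. Remove any excess alkylator, then incubate matched aliquots with vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C, away from light. If only DTT brings the band back, the protein was still there, probably as a disulfide.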